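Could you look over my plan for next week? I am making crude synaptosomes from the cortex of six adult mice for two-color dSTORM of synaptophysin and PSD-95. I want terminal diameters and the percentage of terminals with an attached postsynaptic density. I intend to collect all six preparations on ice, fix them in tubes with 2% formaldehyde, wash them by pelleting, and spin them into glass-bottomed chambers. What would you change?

Above all, replace the formaldehyde. It clumps synaptosomes in suspension even at 1% for 10 minutes in the cold with a glycine quench, probably because its reversible chemistry cannot be fully quenched. That can inflate your diameters and create false synapses small enough to pass a size filter. Use ethylene glycol bis(succinimidyl succinate), or EGS, whose leftover reactive groups can be permanently inactivated.

1. Prepare the glass ahead. Rinse it in ethanol, treat it with 1% 3-aminopropyltriethoxysilane for 20 minutes at 60°C, rinse three times in water, and dry it.
2. Process each preparation promptly and drop the pelleting washes, since waiting and pelleting aggregate even unfixed material.
3. Resuspend in ice-cold PBS and pass once through a 27-gauge needle. Keep out Tris and other amines, which consume EGS.
4. Make fresh 100 mM EGS (45.6 mg/mL) in dry DMSO. Add 20–25 µL per mL of final volume, giving 2–2.5 mM, and incubate for 10 minutes.
5. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
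6. Leave the suspension on the glass for one hour, then rinse twice with PBS. The negative particles bind the positive coating without being spun or crosslinked onto it.
7. Permeabilize with 0.05% Triton X-100 for 10 minutes, block, and stain. Both your targets stain after EGS, but validate your particular antibodies.

Support for the improved dispersion is qualitative, so run three controls. Compare brightfield sizes with an unfixed aliquot at the same density, expecting a match. Plate a dilution series, and choose a loading low enough that pairing does not rise with density. Finally, because neither control excludes existing aggregates, stain a spare chamber for VGLUT1 and VGAT. These rarely share a terminal, so double-positive particles warn that your pairing percentage includes aggregates.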